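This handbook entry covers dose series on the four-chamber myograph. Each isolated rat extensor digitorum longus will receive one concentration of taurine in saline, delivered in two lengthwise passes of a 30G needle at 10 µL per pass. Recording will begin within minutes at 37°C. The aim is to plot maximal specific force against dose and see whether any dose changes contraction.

1. Anchor the curve with identically injected saline. The passes alone remove about 30% of maximal specific force, so an uninjected zero would make harmless doses look damaging.
2. Expect that anchor near 0.7 times uninjected force.
3. Rotate time-matched untreated and dry-needle muscles through the chambers. Their difference measures the procedure, while saline versus dry needle measures the fluid.
4. Standardize passes and handling so every dose bears the same cost.
5. Stimulate at 100–200 Hz, because twitches can miss the deficit.
6. Attribute only departures from the saline group to taurine.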